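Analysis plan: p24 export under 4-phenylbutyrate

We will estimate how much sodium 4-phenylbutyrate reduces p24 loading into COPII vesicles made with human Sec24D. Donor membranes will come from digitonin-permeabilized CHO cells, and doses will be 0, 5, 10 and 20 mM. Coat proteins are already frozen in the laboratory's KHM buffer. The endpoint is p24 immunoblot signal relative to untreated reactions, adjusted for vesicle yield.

Only reactions run in chloride will enter the primary analysis. KHM contains about 110 mM acetate, which can bind the same B-site arginines as the drug and p24, and so could lower baseline capture and hide inhibition.

We will use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 for the reactions, final membrane wash and exchanged coat stocks. NaCl will balance the drug's sodium.

Because the size of the interference is unknown, a secondary analysis will compare both anions at equal ionic strength, with and without drug.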